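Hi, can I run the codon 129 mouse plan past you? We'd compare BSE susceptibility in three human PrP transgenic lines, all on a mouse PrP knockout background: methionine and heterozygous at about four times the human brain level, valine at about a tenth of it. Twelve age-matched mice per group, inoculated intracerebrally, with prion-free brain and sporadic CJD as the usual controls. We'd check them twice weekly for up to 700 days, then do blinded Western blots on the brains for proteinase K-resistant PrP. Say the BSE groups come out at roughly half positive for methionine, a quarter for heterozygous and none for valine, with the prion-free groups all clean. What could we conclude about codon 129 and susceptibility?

Let's write down what differs between the lines. Methionine and heterozygous mice both express about four times the human level, while valine mice express a tenth. So when we switch to valine, we also cut PrP fortyfold.

Is that enough to matter? PrP is the substrate for prion replication, and merely halving it substantially lengthens incubation in mice. Here we are also crossing a species barrier, with only half the high-expressing methionine mice turning positive. At a fortieth of that expression, even a methionine line could easily give no positive blots by 700 days. We would therefore expect a negative valine group whether or not valine protects.

Do our controls rescue us? Clean prion-free groups argue against contamination or spontaneous disease. Sporadic CJD failing in the valine line would reinforce our concern, but its success would only show that the line can propagate an already human-adapted prion, which is an easier task than propagating BSE.

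The methionine and heterozygous lines are matched for expression, but we are comparing about six of twelve with three of twelve, a gap that chance readily produces.

We can conclude that BSE transmits to the methionine and heterozygous lines, so heterozygosity does not give complete protection at this expression level. We cannot conclude that valine confers resistance, or rank the three genotypes. Before starting, we should obtain a valine line at about fourfold expression, or use matched knock-in lines for all three, and enlarge the groups if the methionine versus heterozygous difference matters.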